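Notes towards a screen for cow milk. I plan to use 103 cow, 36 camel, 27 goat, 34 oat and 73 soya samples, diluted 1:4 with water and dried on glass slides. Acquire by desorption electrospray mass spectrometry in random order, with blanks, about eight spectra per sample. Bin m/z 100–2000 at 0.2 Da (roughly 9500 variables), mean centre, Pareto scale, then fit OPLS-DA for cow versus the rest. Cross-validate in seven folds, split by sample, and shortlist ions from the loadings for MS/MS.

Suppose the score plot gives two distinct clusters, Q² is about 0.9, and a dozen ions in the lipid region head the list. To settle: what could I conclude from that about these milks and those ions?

With about 9500 variables and 273 samples, OPLS-DA could draw two clusters even from noise, so the score plot alone carries little weight. The Q² is more informative. Splitting by sample keeps replicate spectra out of their own test folds, and random acquisition order prevents instrument drift from tracking milk type. Overfitting is therefore an unlikely explanation for a value near 0.9.

A more specific concern is that 107 of the 170 non-cow samples are plant drinks, so the model might simply distinguish animal from plant fat. This can be sized from the sample counts. A model that separated animal from plant perfectly, but could not tell cow from goat or camel, would explain only about 0.4 of the variance in class membership. Even confusing only goat with cow would cap it near 0.67. A Q² of 0.9 therefore requires substantial separation from both other animal milks.

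That argument applies to the whole model, however, and not to each ion. Pareto scaling still favours fairly intense peaks, and a high loading can belong to a lipid shared among animal milks or to one enriched in the plant drinks. A 0.2 Da bin can also hold several compounds, and some of the dozen may be isotopes or adducts of one another. This limits what can be said of any single ion without weakening the classification.

The supported conclusion is that these cow milks have a reproducible fingerprint distinguishing them from the camel, goat, oat and soya samples, probably largely through lipid composition. The dozen ions are reasonable candidate markers to take to MS/MS as planned, with their intensities plotted across all five milk types to see which are enriched in cow. They are not yet identified or shown to be unique to cow, and detecting cow milk within a blend would need separate tests on mixtures.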